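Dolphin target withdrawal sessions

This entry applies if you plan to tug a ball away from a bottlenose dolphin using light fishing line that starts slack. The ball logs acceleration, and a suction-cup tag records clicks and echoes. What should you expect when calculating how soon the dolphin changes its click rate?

Counting from the ball's first jolt is usual, but can start the clock before any cue reaches the animal. Limited porpoise evidence shows that the jolt can precede echo range reversal by about 100 ms, doubling latency. With dolphins, treat that as a risk to check.

1. Synchronise logger and tag, because you need your own rig's gap.
2. Stack click-aligned echoes and mark their first change and the range reversal, because movement may be detectable before the range turns.
3. Report latency from the jolt and both marks, since the choice can matter greatly.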